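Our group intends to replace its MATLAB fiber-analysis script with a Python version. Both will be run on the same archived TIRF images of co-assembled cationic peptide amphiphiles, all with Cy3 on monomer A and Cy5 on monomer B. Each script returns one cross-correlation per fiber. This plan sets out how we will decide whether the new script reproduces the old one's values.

**Scope.** Dye assignment becomes a concern when correlations are used to rank monomer mixing. In fibers like these, moving Cy3 to B and Cy5 to A changes the mean and distribution of the values, so such a ranking would require both assignments. Here the two scripts read identical pixels. Whatever the labels contributed is present in both inputs, and any disagreement must arise in the software or its settings. The archived assignment is sufficient.

**Procedure.**

1. Fix the acceptable numerical difference before running either script.
2. Give both the same files, background settings, channel alignment and fiber selections.
3. Match results fiber by fiber and subtract the old correlation from the new one, because equal means could conceal individual disagreements.
4. Plot those differences against the old values, and list any fiber that only one script returns.
5. Trace discrepancies through profile extraction, normalization and edge handling, then correct the code and rerun it.

**Decision.** We will prepare no new samples and will adopt the Python script once the paired values agree within the chosen tolerance.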